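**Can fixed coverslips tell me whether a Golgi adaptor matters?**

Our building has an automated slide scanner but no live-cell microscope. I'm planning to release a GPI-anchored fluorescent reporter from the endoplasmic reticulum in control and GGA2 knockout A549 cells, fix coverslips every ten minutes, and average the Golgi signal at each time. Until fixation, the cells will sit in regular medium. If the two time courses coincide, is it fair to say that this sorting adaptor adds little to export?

**Best answer**

Not from that series alone. Your coverslips measure bulk emptying, just as a movie does, and bulk emptying can conceal a dependence. In HeLa cells, deleting another adaptor, AP-1, leaves GPI-anchored cargo exit nearly unchanged. With microtubules removed, the knockout takes 1.5 to 2 times as long as its control. Whether GGA2 in A549 cells follows suit is an open question, and if it does, you would get a misleading negative. The important addition is a matched series without microtubules.

1. Make four sets of coverslips, covering control and knockout cells with and without 10 µM nocodazole. Start the drug four hours before release and leave it on until fixation.
2. Release the reporter synchronously, with 100 µg/mL cycloheximide in every well to prevent fresh synthesis.
3. Fix at intervals over two hours, sampling closely enough early on to locate the peak.
4. Label a Golgi marker such as GalT. Nocodazole scatters the stacks, so make sure the software includes them all. Keep exposure settings constant.
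5. For each set, find how long the mean Golgi signal takes to fall from its peak to half. If it never falls, give the fraction retained. Examine the rising phase separately, as slow arrival can masquerade as slow exit.
6. Divide the knockout half-time by the control half-time in each condition and compare the ratios.
7. Look for excess tubules in cells without nocodazole. Fixation can break thin tubules, so borrow a live microscope before calling the carriers normal.

Your controls should be only modestly slower in nocodazole. If they cease exporting, you can't interpret that pair. A larger ratio in the drug indicates a role in microtubule-independent export, but doesn't tell you how much normal traffic GGA2 handles.

If the ratio holds steady and carriers look normal, use your original time course. If it rises or tubules abound, publish both conditions and test whether differently routed cargoes are sharing carriers.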